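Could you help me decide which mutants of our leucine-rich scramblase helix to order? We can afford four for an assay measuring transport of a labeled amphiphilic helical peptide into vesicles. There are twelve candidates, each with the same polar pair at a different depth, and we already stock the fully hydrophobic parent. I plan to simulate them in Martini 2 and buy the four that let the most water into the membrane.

Spread your order across depths. In Martini 2, the wettest helices have their polar residues partway in, but the barrier generally goes on dropping toward the center. Central residues displace midplane lipid tails without recruiting more water, and this supplies a good part of their effect. Your cutoff could therefore exclude the strongest mutant.

Simulate every candidate and the parent individually in the bilayer, in replicate 1 μs runs. Take the mean number of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane, and of water beads within 2.5 nm laterally and 2.0 nm of the midplane. Look for tail loss relative to the parent. If the counts disagree or cannot separate the mutants, calculate barriers for the central and wettest ones.

Real vesicles need not follow either the depth trend or the water order, and groups differ in what they find, so let your assay compare transport directly, with the parent as baseline. Order the most central mutant, the wettest intermediate one, a near-terminal one and the most tail-depleting of the remainder.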